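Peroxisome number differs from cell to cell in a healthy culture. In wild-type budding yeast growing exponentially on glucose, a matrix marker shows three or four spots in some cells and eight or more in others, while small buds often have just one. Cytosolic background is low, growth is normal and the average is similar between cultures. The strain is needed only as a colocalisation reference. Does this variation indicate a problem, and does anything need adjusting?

No, this is normal, and nothing needs adjusting. Glucose-grown budding yeast typically have a handful of peroxisomes per cell, with a wide spread. Numbers change as peroxisomes grow, divide and are shared at cell division, so an asynchronous culture will always show a range. Small buds often have just one because they have only begun to inherit them. Low cytosolic background indicates efficient import, and the normal growth and consistent averages are what you want in a reference strain.

A few habits will help with the colocalisation itself:

- Take z-stacks through the whole cell at about 0.25 to 0.3 µm spacing, and judge overlap in individual planes, since projections can superimpose unrelated spots.
- Acquire both channels at each plane before moving on, or simultaneously, because peroxisomes can move between exposures.
- Include single-colour controls once to check for bleed-through.
- Score the fraction of your protein's puncta that coincide with the marker, which is much less sensitive to peroxisome number than a raw count of overlaps.

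Keep the medium and harvest density the same between samples, and use the strain as it is.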